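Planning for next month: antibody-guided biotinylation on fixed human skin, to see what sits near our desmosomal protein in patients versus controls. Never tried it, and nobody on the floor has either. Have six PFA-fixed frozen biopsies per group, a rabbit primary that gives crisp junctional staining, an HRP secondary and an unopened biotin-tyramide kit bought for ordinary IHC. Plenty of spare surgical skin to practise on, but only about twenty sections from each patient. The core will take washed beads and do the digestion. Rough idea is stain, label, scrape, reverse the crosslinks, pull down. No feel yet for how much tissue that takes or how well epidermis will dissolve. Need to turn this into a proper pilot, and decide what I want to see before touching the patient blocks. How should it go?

Your outline is sound, and is essentially the published method called biotinylation by antibody recognition (BAR). I'd test extraction first, since it determines whether twenty sections is enough. Fix and freeze the spare skin just like the biopsies, and treat these numbers as starting points.

1. Test solubilisation. Scrape 10 µm sections, trimming away dermis, into 2% SDS with 300 mM Tris at pH 8. Heat at 95°C for an hour and sonicate. Blot for your target in extract and re-extracted pellet. Leftover cornified material is expected, but if the target stays behind, try 4% SDS and longer heating.
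2. Tune labelling by imaging. Quench endogenous peroxidase with 0.5% peroxide, titrate the primary, and try tyramide for 1, 3 and 10 minutes, stopping with ascorbate. Co-stain target and biotin, and inspect the basement membrane and dermis too, since excess radicals may label matrix micrometres away. If biotin spreads, dilute the tyramide a further 10- to 50-fold or stop sooner. Choose the shortest time giving strong junctional signal that matches the target. Check that the kit contains plain biotin-tyramide, and skip its streptavidin-HRP step.
3. Titrate input with 3, 6 and 12 sections, matching epidermal area to the biopsies. Dilute SDS to about 0.2% and bind overnight to 25 µL of magnetic streptavidin beads. Wash with SDS, 1 M salt and 2 M urea, then the core's detergent-free buffer.
4. Run mass spectrometry on that series, then repeat the lowest workable input in triplicate against matched rabbit IgG controls.

Before touching patient blocks, I'd want crisp junctional biotin with little on the matrix, which a clean IgG control doesn't guarantee. I'd also want the target plus known neighbours such as desmoplakin, plakoglobin and desmogleins enriched severalfold over IgG in every replicate, with CVs below roughly 30%. That must work from about eight sections, leaving eight for IgG and four for imaging and mishaps. Keratins alone don't count as success, but ask the core not to filter them out as contaminants.

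If you need more input, pool the IgG controls within each group before considering pooling patients. For the real run, mix patients and controls in each batch and stain one section from each first, because less target in patients would otherwise look like lost neighbours.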